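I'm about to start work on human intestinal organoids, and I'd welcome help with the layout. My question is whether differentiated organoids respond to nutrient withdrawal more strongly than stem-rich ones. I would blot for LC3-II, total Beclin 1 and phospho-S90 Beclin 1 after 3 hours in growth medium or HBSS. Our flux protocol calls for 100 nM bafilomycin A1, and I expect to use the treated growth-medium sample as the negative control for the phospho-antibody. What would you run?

I would change that negative control first. Your bafilomycin exposure is enough to trigger S90 phosphorylation in nutrient-replete HeLa, MCF7 and U2OS cells. It remains an open question in organoids, but a raised reference would shrink the apparent starvation response, perhaps unequally in your two cultures. Start with this plan.

1. Split each organoid type four ways: growth medium with vehicle, growth medium with bafilomycin, HBSS with vehicle and HBSS with bafilomycin.
2. Lyse with phosphatase inhibitors, and express phospho-S90 relative to total Beclin 1.
3. Subtract the fed vehicle ratio from the starved vehicle ratio to get the signaling response.
4. Within each medium, subtract normalized LC3-II with vehicle from that with drug to get flux.
5. Compare the two fed samples to see whether the drug induces phosphorylation in organoids.

If it does, try a separate fed pair pretreated with 5 mM N-acetylcysteine for 1 hour, which blocks the drug-induced band in HeLa cells. Keep that pair out of the main comparison, as its influence on flux and starvation signaling is unresolved. Decide which culture signals more strongly from step 3.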